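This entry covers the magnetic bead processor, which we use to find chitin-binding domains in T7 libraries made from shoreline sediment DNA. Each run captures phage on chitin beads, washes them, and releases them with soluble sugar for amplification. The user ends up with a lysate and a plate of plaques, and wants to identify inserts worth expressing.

1. Measure net enrichment per cycle, E, by following a known binder diluted into insertless phage. Carbohydrate selections on wells can gain just 15-fold, and beads need their own calibration.
2. Book log(target odds / starting odds) / log(E) cycles, where odds are fraction/(1−fraction), because gains multiply. At 15-fold, going from 10⁻⁸ to 10% takes six. Allow eight.
3. Do not quit at three to keep the pool varied. That clone would still be around one in 30,000, beyond the reach of a few dozen picks.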